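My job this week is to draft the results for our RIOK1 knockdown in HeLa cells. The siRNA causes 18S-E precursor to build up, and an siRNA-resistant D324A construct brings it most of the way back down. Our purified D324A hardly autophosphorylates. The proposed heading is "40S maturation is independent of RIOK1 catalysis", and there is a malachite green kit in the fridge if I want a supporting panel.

I can't justify that heading. On matured 40S subunits, D324A appears to hold ADP and a phospho-aspartate, so it may split ATP once and get stuck. The kit detects free phosphate and could miss this entirely. Since the trapped products are only inferred from structural density, I'll check with a single-turnover reaction containing D324A, precursor particles and alpha-labelled ATP. I'll denature everything and quantify ADP by chromatography against particles alone. My draft will say that D324A supports maturation and repeated turnover appears unnecessary, leaving binding and one ATP cleavage open.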